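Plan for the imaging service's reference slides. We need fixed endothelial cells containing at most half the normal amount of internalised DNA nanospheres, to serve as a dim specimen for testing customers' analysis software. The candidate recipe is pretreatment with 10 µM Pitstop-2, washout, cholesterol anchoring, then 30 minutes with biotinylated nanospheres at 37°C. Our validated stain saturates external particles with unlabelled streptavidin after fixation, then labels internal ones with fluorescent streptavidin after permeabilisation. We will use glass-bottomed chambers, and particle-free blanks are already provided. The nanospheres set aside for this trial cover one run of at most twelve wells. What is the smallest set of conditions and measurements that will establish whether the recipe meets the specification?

Start with what happens to the inhibitor. Pitstop-2 is reversible, so cells may recover during washout, anchoring and the thirty-minute incubation. Anchored particles may also enter by routes it doesn't block. The recipe could therefore fail, but a direct comparison will reveal that. Keeping the drug present would test a different recipe.

Now follow the nanospheres. Some stay in solution and are washed away, some remain on the surface, and some enter. Pretreatment might reduce anchoring rather than entry itself, which would matter if we were claiming a mechanism. Here we only need fewer particles inside, whatever the reason, so we need no surface measurement, inactive analogue or unanchored group. Normal uptake means the same procedure with solvent replacing the drug.

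After fixation, outside particles are blocked and inside ones are labelled. Incomplete blocking would distort the comparison, but the stain is already validated. The cells' own biotin and autofluorescence add background, which your particle-free blanks let you subtract. Imaging the whole cell depth counts particles above and below a single focal plane, and choosing cells in transmitted light keeps the dimmest from being overlooked.

Finally, cells in one well share their handling, so the well is the replicate. If wells vary by about 15%, three per condition leave the ratio uncertain by roughly 40%, while six narrow that to about 20%. With only one run and a threshold to meet, replication is the best use of the material.

Run two conditions, the exact recipe and its matched DMSO control, with six wells each. Measure blank-subtracted internal fluorescence per whole cell at identical, unsaturated settings, and average within wells. Accept the recipe if the treated-to-control ratio's upper 95% confidence limit is at most 0.5. I am confident this comparison is sufficient, though unsure the recipe will pass.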